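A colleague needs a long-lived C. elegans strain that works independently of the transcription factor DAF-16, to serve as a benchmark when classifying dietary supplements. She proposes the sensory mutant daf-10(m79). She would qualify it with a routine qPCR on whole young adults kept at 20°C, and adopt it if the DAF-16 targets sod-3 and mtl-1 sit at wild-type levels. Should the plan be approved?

This plan would approve an unsuitable benchmark. Sampled as she proposes, daf-10(m79) shows no increase in either transcript, although its longevity mostly depends on DAF-16. Supplements classified by resemblance to it could inherit the wrong label.

She should choose another candidate and cross it to a daf-16 null, such as mu86. She then needs two lifespan ratios: candidate over wild type, and double mutant over the null alone. A ratio that falls toward 1 without daf-16 disqualifies the candidate. Approve only a strain that keeps its proportional extension in the null background.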